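When does a negative result leave the question open? Take trout given an injected vaccine. The customary side-effect scale rests chiefly on whether abdominal tissues stick together. Pigment, fluid and microscopic fibrin can all occur without sticking, so affected fish receive reassuring grades.

Or take T cells given new receptor chains and tested for multiplication against tumour cells. Some fail the test although they can kill the tumour, perhaps because dividing takes signals that killing doesn't. Each test sets a hurdle that a true positive need not clear.

**Exercise**

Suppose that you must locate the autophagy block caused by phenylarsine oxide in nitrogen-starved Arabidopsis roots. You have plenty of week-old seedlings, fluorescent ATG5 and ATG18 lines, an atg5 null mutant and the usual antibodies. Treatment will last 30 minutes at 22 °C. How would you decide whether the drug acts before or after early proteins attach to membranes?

**Solution**

Counting fluorescent spots is tempting, but it sets a hurdle too, because many molecules must sit together. Attachment without a spot is like injury without sticking, or killing without multiplication. Thinly distributed protein would be scored as unattached, and the block placed too early.

Indeed, this drug removes most puncta while early proteins persist in the membrane fraction, probably on tiny stalled structures. You therefore need two biochemical measurements from roots treated exactly as for imaging, with fed and vehicle controls.

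For attachment, clear a detergent-free homogenate, spin it at 137,000 × g for 20 minutes, and blot lysate, supernatant and pellet for ATG5 and ATG18, alongside membrane and soluble markers. For lipidation, resolve ATG8–PE on a 6 M urea gel, using the null to identify the band. Infer impaired attachment only if early proteins leave the pellet while totals hold. If they stay and ATG8–PE falls, the drug probably acts afterwards.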